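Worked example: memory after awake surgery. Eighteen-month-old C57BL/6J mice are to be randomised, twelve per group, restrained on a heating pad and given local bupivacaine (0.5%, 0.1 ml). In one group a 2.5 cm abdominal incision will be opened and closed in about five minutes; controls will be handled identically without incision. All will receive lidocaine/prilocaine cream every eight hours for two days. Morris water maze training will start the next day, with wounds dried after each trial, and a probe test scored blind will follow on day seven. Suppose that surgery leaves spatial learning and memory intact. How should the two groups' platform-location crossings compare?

Platform-location crossings reflect how accurately a mouse remembers the target, although they also depend on how far it swims. A sore abdomen could slow the operated mice and reduce crossings despite normal memory. However, the wound is from a brief procedure, early pain is treated, and the probe comes on day seven, when healing should be well advanced and swimming largely normal. The tracking record will show swim speed in any case. Age, restraint and local anaesthetics are shared by both groups.

With learning and memory intact, **the two groups should make about the same number of crossings**, differing only by ordinary sampling variation.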